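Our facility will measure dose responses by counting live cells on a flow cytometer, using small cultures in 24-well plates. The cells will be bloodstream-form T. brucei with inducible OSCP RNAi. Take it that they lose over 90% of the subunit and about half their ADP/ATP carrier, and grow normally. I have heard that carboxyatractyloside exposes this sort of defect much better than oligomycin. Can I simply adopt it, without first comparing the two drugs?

Yes. In this kind of knockdown the carboxyatractyloside IC50 falls roughly ten- to seventyfold, against about twofold for oligomycin. The difference lies in how the cells respond to the drugs, so counting them is a suitable way to see it.

Induce for four days, then expose induced and uninduced cultures to 0.98 to 4000 µM carboxyatractyloside for about three days. Seed thinly enough that the drug-free wells are still growing when you count. Express each count relative to that culture's own drug-free wells, fit the curves, and divide the uninduced IC50 by the induced IC50. Carry parental cells with and without tetracycline through the same run, so that you know the ordinary scatter.

Take care over what you say the shift means. Your cells are short of both the ATPase subunit and the drug's own target, and either shortage might be what gives this drug its advantage. Go straight to carboxyatractyloside, and state that ATPase complexes are lost once blue native blots show fewer FoF1 monomers and dimers and more free F1.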